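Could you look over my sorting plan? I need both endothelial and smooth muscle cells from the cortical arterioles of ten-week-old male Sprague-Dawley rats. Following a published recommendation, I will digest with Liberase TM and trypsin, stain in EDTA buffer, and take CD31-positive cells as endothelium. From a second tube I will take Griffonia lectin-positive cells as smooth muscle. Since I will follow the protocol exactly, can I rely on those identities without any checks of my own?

No, check the lectin first. It does label smooth muscle and spare endothelium under those conditions, despite its endothelial use in mouse brain, but results vary between labs. Put lectin, anti-CD31 and anti-CD11b in one tube, run single-stain controls, and examine live singlets. Substantial lectin and CD31 overlap means the lectin alone cannot pick out muscle. If they separate, collect lectin-positive cells lacking CD31 and CD11b as probable smooth muscle, then confirm by qRT-PCR for Acta2 and Myh11. Keep CD31 for the endothelium, and do this pilot before your main sort.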